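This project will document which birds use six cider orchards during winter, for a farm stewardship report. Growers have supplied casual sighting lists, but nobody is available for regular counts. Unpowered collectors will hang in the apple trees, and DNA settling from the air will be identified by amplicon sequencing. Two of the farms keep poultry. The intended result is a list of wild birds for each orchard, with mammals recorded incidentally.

The primary analysis will use dry sterile cotton gauze extracted with DNeasy Blood & Tissue. No kit substitution will be allowed, because it could cost about half the taxa. Stickier materials offer no remedy, since paraffin gauze tends to recover fewer taxa and adhesive plate seals produce non-specific amplification.

Each orchard will receive eighteen 7.5 cm squares on decontaminated steel rings for two days. Squares will be stored at −20°C, lysed whole for one hour without beads, and eluted twice with 50 µL. General vertebrate primers and human-blocked mammal primers will each be run in triplicate, starting at 40 cycles, and replicates will be pooled after a gel check.

The outcome will be wild bird taxa per collector, with poultry tabulated separately. Orchards whose accumulation curves are still rising will receive more collectors. Unrecorded species will be reported as undetected only.

Because the supporting evidence is narrow and may not extend to cold weather, we will first pilot equal-sized cotton and paraffin collectors side by side, with extraction kits randomly allocated.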